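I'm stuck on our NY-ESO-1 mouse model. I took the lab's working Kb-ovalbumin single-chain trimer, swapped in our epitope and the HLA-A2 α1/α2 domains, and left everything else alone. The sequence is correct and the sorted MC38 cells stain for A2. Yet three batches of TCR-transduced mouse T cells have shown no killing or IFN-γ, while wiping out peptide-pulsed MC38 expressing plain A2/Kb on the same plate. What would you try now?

My best bet is that the trimer reaches the surface without properly presenting your epitope, and I'd rebuild it with human β2-microglobulin. The pulsed controls show that the T cells work and MC38 can be killed, while A2 staining doesn't tell you what is in the groove.

Check the parent map. You probably inherited mouse β2m, which may destabilize the human domains. If the parent was disulfide-trapped, swapping α1/α2 also removed Y84C and left the linker cysteine without its partner. Don't simply restore the trap or Y84A, because with mouse β2m either version of an A2/Kb trimer can fail to stimulate at all.

Join the human β2m leader, epitope, cysteine-free (G4S)3 linker, mature human β2m, (G4S)4 linker and A2/Kb. Keep Y84 and add H74L (mature numbering) to help stabilize peptide binding. It isn't clear which of these choices restores recognition, so make them together, with an irrelevant-epitope control.

Assuming this is NY-ESO-1 157-165, its terminal cysteine is a poor A2 anchor and prone to oxidation. I'd change that cysteine to valine, after confirming that your TCR recognizes the analogue on pulsed cells.

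Before cloning, pulse the trimer cells with 1 to 10 µM peptide for an hour, wash, and test them beside unpulsed trimer cells and your working control. Rescue means the A2 is functional and the tethered peptide is the problem. No rescue suggests misfolding, linker obstruction or too little surface protein, so compare BB7.2 staining between the two lines. You can then screen rebuilt constructs by transient transfection into A2-negative cells with an IFN-γ readout before sorting anything. Avoid 293T for this, since they carry their own A2. If recognition still fails, vary the groove substitutions separately.

In parallel, I'd put an ER-targeted epitope minigene into your working A2/Kb MC38, since some TCRs don't tolerate a tethered peptide. Use full-length NY-ESO-1 if natural processing matters, but confirm recognition before implanting. Both the full protein and ubiquitin fusions can go unrecognized, possibly because mouse cells process or load this epitope poorly.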